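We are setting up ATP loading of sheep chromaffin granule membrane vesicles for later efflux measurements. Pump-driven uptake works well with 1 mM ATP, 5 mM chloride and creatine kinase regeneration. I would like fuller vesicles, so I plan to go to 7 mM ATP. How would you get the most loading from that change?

Retune chloride at the new ATP level, because its optimum rises with ATP and your present buffer may leave transport underactivated. Bovine vesicles suggest 10 to 20 mM, but sheep may differ. Try 0, 5, 10, 15, 20, 30 and 50 mM, subtract bafilomycin blanks, and choose the peak. Avoid overshooting, since excess chloride shuts down uptake even while most of the membrane potential remains. Balance salts with gluconate, and keep out sulfate, phosphate and phosphoenolpyruvate, which all inhibit loading. Repeat the titration whenever you change ATP.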